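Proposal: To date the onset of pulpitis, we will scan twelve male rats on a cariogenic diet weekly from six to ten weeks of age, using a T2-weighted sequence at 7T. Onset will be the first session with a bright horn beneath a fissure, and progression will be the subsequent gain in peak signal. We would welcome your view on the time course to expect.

Review: This design starts a clock when a marker first appears, which requires the marker to be absent beforehand. When it is part of the normal picture, the apparent onset is simply the day that observation began.

I expect almost every molar to meet your definition at six weeks, including those that never decay. Sound horns in rats of this age are bright without any infiltrate. Cusp wear may be responsible, although that has not been shown. Your curve will then probably stay level as lesions deepen, and fall locally once pulps are exposed. It would read as immediate disease, a plateau and recovery, in animals that are steadily getting worse.

Horn brightness cannot date early pulpitis, since moderate caries looks like health. What MRI can suggest is the later course, in which brightness spreads through the coronal pulp with no detectable rise in peak, and a focal dark zone marks severe inflammation at exposure. Make those your two timed events, judged over adjacent slices against sound teeth of the same age. Stage lesions separately by micro-CT as middle-third, inner-third or exposed. If true onset remains the aim, add animals for CD43 and CD68 histology at each age.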